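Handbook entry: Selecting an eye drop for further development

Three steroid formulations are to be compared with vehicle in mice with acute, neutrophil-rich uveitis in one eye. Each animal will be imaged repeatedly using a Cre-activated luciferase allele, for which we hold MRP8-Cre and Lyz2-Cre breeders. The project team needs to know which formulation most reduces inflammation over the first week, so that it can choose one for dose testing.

1. Breed the cohort with Lyz2-Cre (LysM-Cre). Ranking treatments requires visible disease in controls, and the more specific MRP8-Cre can leave inflamed and healthy eyes indistinguishable in living mice, possibly through masking by skin.
2. Verify contrast in an untreated pilot, because support for this choice is limited. The score below should exceed baseline and sham values and follow flow cytometry.
3. Standardize acquisition to reduce noise. Use albino mice, inject one batch of luciferin ten minutes beforehand, dilate with phenylephrine, and shield the ears and snout. Average three or four exposures, initially three minutes each.
4. Image at baseline and throughout the week, including day 2 to catch the expected peak.
5. Compute D = (inflamed eye flux − fellow eye flux) / head fur flux at every session. Background is high and variable, so raw changes could imitate or hide a drug effect.
6. Compare each mouse's area under the D curve across groups, and shortlist the formulation with the greatest reduction from vehicle.
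7. Confirm that choice by optical coherence tomography and neutrophil counts, because D is a relative myeloid signal that includes periocular inflammation.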